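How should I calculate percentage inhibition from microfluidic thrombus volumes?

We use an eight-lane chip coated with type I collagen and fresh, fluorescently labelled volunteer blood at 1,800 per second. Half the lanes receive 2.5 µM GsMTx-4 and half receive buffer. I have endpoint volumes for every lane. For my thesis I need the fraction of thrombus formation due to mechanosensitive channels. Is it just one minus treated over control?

That gives you everything the peptide inhibits, which can include ATP signalling. At your concentration, expect platelet P2X1 calcium responses to fall by around 40%. Because P2X1 remains active in whole blood and adds to thrombus volume, your fraction could come out too high.

Reassign the chip as four pairs of lanes with matched solvent: buffer (C), GsMTx-4 (G), the P2X1 antagonist NF449 at 1 µM (N), and NF449 plus GsMTx-4 (NG). For each volunteer, use **100 × (1 − NG/N)**. With P2X1 already fully blocked, any further loss must arise elsewhere. Report 100 × (N − NG)/C as well, explaining that it uses untreated volume as the denominator.

The argument depends on complete block, so check that your NF449 wipes out the response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase.

You cannot rescue the existing lanes by subtracting a fixed amount, because the pathways can overlap. In your thesis, call the new quantity P2X1-independent and GsMTx-4-sensitive.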